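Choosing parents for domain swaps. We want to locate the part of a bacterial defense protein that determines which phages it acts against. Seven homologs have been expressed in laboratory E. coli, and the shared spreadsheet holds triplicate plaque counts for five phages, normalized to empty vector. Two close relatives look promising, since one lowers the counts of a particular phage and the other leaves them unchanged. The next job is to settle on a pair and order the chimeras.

1. Measure phage multiplication in liquid for every homolog and phage before ordering anything. The swaps depend on one parent truly lacking an activity. A homolog that cuts progeny per infection can still allow a normal number of plaques, in every replicate, and you could spend months mapping a specificity difference that does not exist. Over several liquid cycles, that loss of yield compounds.
2. Bring all strains, including empty vector, to equal exponential-phase density under the same induction. Compare growth rates, because a sluggish host may make less phage without any defense.
3. Infect equally, at about 0.001 to 0.01 phage per cell, to leave hosts for later cycles. Dose cell-free medium too, as the input reference.
4. Shake for roughly three hours, adjusting dose and time with a pilot for each phage. Harvest after the control has amplified at least a hundredfold and before it levels off, or inhibited phage may close the gap.
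5. Remove cells and titer all samples on the same permissive, defense-free host, so that counting is unaffected by the homolog.
6. Compute R = final titer / input titer, then log protection = log10(R for empty vector / R for homolog). Use at least three biological replicates to obtain a mean and uncertainty. Redo runs whose control barely amplified, as they cannot reveal inhibition.
7. Compare homologs within each phage, because cycle times vary. An R around one or lower means no net replication, and residual input may hide differences among such homologs. An R above one but consistently below the control means partial defense.
8. Set both assays side by side. Liquid's advantage is documented for just one abortive-infection family in enteric bacteria, and yours may show more on agar. Choose one parent that clearly protects and another with no defense detected against that phage in either assay.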